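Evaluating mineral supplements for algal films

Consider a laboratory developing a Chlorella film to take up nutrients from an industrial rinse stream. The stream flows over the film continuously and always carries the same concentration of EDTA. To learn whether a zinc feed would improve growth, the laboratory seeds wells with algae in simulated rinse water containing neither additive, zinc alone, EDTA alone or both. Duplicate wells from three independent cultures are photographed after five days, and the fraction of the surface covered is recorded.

Surface coverage can mislead when the aim is to detect survival. Cells that a metal has kept alive but not dividing occupy little more room than dead cells, and telling them apart requires transfer to chelator-free medium and a later reading.

In this application, however, the algae never leave the EDTA. A cell that could grow only after its removal would build no film. Growth in the presence of the chelator is therefore the property of interest, and the existing photographs measure it directly.

The analysis proceeds in the usual way. After confirming that the covered area is algae rather than mineral deposit, subtract the EDTA-only area fraction from the fraction with zinc and EDTA together. Test this contrast using a beta mixed model with zinc, EDTA and their interaction, and a random effect for culture. Inspect the zinc-only wells for signs of toxicity.

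A reliable positive difference supports trying the feed at larger scale. A difference close to zero, with a narrow confidence interval, means that this dose offers little growth benefit over five days.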